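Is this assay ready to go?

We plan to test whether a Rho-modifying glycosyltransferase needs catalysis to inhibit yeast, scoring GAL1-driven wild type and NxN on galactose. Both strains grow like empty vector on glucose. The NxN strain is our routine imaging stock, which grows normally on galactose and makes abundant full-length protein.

An unstable mutant is the usual worry, but yours accumulates well. The other question is whether things assumed to be off retain enough activity to register, as when slight receptor leak apparently lets a neuronal tracer label unconnected cells. With potent glycosyltransferases, such remnants probably explain why wild type can inhibit on glucose and even NxN can inhibit on galactose, hiding the role of catalysis.

To mislead you, those remnants must affect growth. Your strains are healthy on glucose and your mutant tolerates induction, so the conventional comparison applies.

Go ahead. Spot 4 µL of fivefold dilutions from an OD600 of 1.0 on both sugars, including vector, and incubate at 30°C for three to five days. Inhibition of wild type alone on galactose would support catalytic dependence.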